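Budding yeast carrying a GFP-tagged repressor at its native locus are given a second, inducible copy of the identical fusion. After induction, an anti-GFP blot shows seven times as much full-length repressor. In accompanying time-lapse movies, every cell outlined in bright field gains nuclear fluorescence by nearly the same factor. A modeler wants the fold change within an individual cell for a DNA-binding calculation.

Lysis adds together the contents of all cells. If a fraction f of otherwise similar cells reaches R times baseline while the remainder stays put, the blot reads

B = fR + (1 − f).

Rearranging gives

R = 1 + (B − 1)/f.

Thus B understates R when only some cells accumulate the protein, which a separate reporter cannot rule out. These movies, though, follow the repressor itself, and every cell responds alike. Setting f = 1 leaves R = B. The modeler can use sevenfold directly.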